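Does a cell that makes a protein always switch on that protein's reporter? Soon after a mouse heart attack, most fibroblasts containing the activation protein αSMA show no reporter fluorescence, probably because the reporter trails the protein. Activated cells therefore land in the negative fraction and blur comparisons. In general, a tool can be right about the cells it marks while missing many others.

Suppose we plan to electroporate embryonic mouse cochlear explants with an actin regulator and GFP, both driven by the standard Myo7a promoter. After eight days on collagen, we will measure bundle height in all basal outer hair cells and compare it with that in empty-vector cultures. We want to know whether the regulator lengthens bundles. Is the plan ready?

The plan treats a promoter as equivalent to its gene's protein, and any cells where the two disagree will weaken the contrast.

| Heart | Explant |
|---|---|
| αSMA protein | MYO7A in every hair cell |
| αSMA reporter | Myo7a promoter construct |
| Activated but dark fibroblasts | Outer hair cells with a silent construct |
| Blurred comparison | Regulator wrongly judged inactive |

The match fails on timing. A later harvest can solve the heart problem, but the cochlear gap persists with age.

The plan is not ready. In intact mice, this promoter reflects just the canonical isoform, with strong activity in inner hair cells, weak activity in apical outer hair cells and virtually none at the base, where outer hair cells probably use another start site. Suspect the same in explants. Substitute a candidate such as Pou4f3 regulatory elements and run a pilot. On day eight, score GFP-positive inner and outer hair cells by turn, with identical settings, and proceed only if basal outer hair cells express it.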